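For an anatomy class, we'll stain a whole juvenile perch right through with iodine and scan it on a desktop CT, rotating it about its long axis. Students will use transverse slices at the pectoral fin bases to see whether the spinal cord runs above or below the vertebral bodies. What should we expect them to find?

A whole stained fish contains some very dense objects, and these can distort nearby grey values by shifting the beam towards higher energies. The lenses collect enough iodine to do so, and for brain measurements you would extract them beforehand, leaving the eye cups.

Your scan may well have dark bands around the orbits. To affect your answer, though, rays through the lenses would have to contribute to the slices being read. With rotation about the long axis, those at the pectoral fins lie well clear.

Stain and scan the fish as planned, eyes intact. Students should find the cord above the vertebral bodies, enclosed by the neural arches.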